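The stock-center ceh-17 worm sleeps about as much as a normal worm around its moults. Cross it to wild type and recover the mutation, though, and a sleep deficit appears. Something else in the stock, possibly a mutation in fln-2, makes a gene that matters look dispensable.

My other reading runs in the opposite direction. Mice sold as rd6, with slow retinal degeneration, can also carry rd10. Offspring with two copies deteriorate quickly, exaggerating what rd6 does. Either way, a passenger in the stock gets scored as the biology of the named gene.

Now for my own job.

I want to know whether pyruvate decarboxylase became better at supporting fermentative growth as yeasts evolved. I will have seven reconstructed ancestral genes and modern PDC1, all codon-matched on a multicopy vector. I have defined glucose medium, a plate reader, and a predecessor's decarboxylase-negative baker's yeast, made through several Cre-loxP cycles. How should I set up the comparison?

That freezer strain is my equivalent of the worm stock and the mouse colony: I know what was done to it deliberately, and nothing else. The analogies can't give me the direction of error, but hosts of this kind are known to be capable of capping growth, perhaps through rearranged chromosomes. That would resemble the worm's masking. Ancestors and PDC1 would tie, and I would wrongly report that evolution had changed nothing.

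So I must first see whether PDC1 returns this host to something like wild-type growth. I'll grow the parent, the empty-vector host and the PDC1 host in the same medium, and fit ln(OD) against time. Rescue to only about a third of the parent's rate would make me rebuild, since I have no single suspect allele to genotype. I'll use Cas9 in a healthy parent, deleting PDC5 and PDC6 before PDC1, maintain it on ethanol and glycerol, and cure the guide plasmids. After repeating the controls, I'll compare all seven ancestors there.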